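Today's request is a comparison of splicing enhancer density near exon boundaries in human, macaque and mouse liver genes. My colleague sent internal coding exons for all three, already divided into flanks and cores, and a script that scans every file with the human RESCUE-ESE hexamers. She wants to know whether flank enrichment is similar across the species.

Could the motifs themselves create a species difference? That happens when each species gets its own predictions and one list is skewed, as with the C-rich zebrafish hexamers that run against boundary amino acid trends. Here a single list serves all three. It is the well-validated, A-rich human set, which agrees with mammalian boundary trends, and all my species are mammals. I have no reason to replace it.

I'll run her script as written, divide matches by hexamer windows, and compare each flank with its core across the three species.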